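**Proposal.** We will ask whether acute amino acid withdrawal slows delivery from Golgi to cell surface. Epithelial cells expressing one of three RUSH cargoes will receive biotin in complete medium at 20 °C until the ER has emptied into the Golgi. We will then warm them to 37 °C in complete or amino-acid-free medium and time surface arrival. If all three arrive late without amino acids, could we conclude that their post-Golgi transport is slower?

**Review.** Three cargoes with one release mechanism made me pause, because a disturbance to a common step can pose as three confirmations. In ER export experiments, starvation may slow biotin uptake or unhooking, making every RUSH cargo late regardless of transport.

That requires the treatment to be present while release is happening. Here, both groups finish unhooking in the same medium, and the clock starts with the cargo already in the Golgi. Withdrawal cannot delay a step that is over.

I would accept the conclusion for these cargoes, and see no need for another release system. Proceed as written, timing from the temperature shift and reporting each cargo's starved-to-fed ratio, with its confidence interval, across independent experiments.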